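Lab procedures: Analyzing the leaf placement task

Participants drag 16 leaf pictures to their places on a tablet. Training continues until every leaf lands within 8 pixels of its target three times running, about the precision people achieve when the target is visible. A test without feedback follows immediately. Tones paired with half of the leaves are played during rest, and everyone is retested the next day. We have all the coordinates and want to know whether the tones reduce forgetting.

When training is lenient, people retain personal offsets, and distance from the target can hide a cue's preservation of them. Our 8-pixel criterion leaves practically no room for such offsets, so ordinary scoring applies.

1. Measure each placement's straight-line distance from its target, because the learned and true positions essentially coincide.
2. Subtract baseline error from next-day error to measure forgetting.
3. Compare participants' cued and uncued means with a paired test, because everyone contributes both.

Report movement between the two placements as well, expecting it to tell much the same story.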